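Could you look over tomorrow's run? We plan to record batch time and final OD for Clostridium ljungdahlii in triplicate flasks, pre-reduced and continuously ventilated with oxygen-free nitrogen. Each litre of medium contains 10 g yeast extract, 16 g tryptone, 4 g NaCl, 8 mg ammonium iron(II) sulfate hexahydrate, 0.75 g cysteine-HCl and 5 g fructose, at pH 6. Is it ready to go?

Most people would ask about air getting in, but reduced medium and continuous nitrogen take care of that.

I paused instead at your measuring an organism's capacity in a broth built on undefined extracts. Such broths can look rich while running out of a minor nutrient, so that the cells get blamed for the recipe's limits. With this species, relying on yeast extract and tryptone for iron gives about 40% less biomass in twice the time, even though all the sugar disappears.

For that to happen, though, iron demand has to exceed supply. Your 5 g/L fructose calls for roughly 25 µM. The iron salt in your list provides 20 µM and the extracts about 5 more, which is the combination known to support a fast, dense batch. Run the triplicates as written, and record time and OD in the usual way.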